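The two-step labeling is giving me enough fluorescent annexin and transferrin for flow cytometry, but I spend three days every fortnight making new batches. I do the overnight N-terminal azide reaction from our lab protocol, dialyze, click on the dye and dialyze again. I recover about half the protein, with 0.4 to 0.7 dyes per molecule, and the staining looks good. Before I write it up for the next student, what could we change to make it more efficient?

Your labeling is fine, so the biggest saving is making it less often.

1. Make three to six months' supply at the same concentrations. Snap-freeze single-use aliquots and store them dark at −80 °C, first checking that a thawed aliquot stains normally.

2. Replace both dialyses with spin desalting columns, which take minutes and typically recover 80 to 90%. Use two passes after the azide step, since leftover azide consumes dye. You should finish the day after starting.

3. Measure the labeling ratio, then add 0.1% BSA to limit storage losses.

If N-terminal attachment isn't essential, an NHS ester labels transferrin in an afternoon. Keep your method for annexin, whose binding can suffer from lysine labeling.

In the write-up, note that annexin staining needs about 2.5 mM calcium and transferrin must be iron-loaded.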